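An immunologist would naturally assume that depleting the trafficking protein Sec22b just closes its delivery route from the endoplasmic reticulum. Yet a class of endosomes that helps cells present antigen can nearly vanish too, possibly by misrouting, while routine markers look normal. The route may then be blamed for the entire presentation defect.

In general, interconnected functions are hard to remove singly, and routine checks can miss the extra loss.

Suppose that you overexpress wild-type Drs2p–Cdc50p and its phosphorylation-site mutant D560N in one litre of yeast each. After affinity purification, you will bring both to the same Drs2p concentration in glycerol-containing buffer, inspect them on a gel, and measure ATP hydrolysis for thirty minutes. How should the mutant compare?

Again, an intervention is expected to have only one consequence.

| Role | Immune cells | Flippase |
|---|---|---|
| Intended loss | Delivery | Phosphorylation |
| Extra loss | Endosomes | Expression |
| Check that misses it | Routine markers | Equally loaded gel |

The adjustment adds a twist. If the mutant yields a fraction r of the wild-type amount, concentrating it could raise background hydrolysis by roughly 1/r, making a dead pump look active.

Expect r to be small. For reasons still unproven, D560N strongly depresses expression, and therefore yield, of both subunits. Replace it with E342Q, an inactive dephosphorylation mutant that is recovered as abundantly as wild type. Load gels by equal culture volume, compare backgrounds per volume of equivalently prepared eluate, and count only the activity that phosphatidylinositol-4-phosphate adds in the presence of phosphatidylserine.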